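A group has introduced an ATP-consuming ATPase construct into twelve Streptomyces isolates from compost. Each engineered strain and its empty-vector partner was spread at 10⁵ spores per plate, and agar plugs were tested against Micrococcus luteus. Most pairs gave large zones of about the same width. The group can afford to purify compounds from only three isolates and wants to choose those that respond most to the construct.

**1. Can the existing zones supply the shortlist?**

No. Dense plating can itself induce antibiotic production, probably because crowded mycelium starves early. The controls may already be doing what the construct was meant to make them do, so this ranking could discard the best responders. Repeat the comparison at about 10³ spores per plate first.

**2. How should the group obtain a usable ranking?**

Pour exactly 20 mL of R2YE into each 9 cm dish, omitting added phosphate so that about 1 mM remains. Extra phosphate would risk repressing both partners. Spread 100 µL of a suspension containing 10⁴ viable spores per mL, and accept the sparse growth. Also plate 10⁴ and 10⁵ spores to see where each control switches on. This check matters because evidence for the density effect is limited and laboratories report mixed results.

Grow the plates at 28 °C and cut plugs from similarly covered areas at 48, 72 and 96 hours. Weigh dried mycelium from parallel cellophane cultures, since extra growth can also enlarge a zone. For each pair, choose a density and time giving reproducible growth and small control zones. If the control stays strongly active, use fewer spores or sample sooner. Confirm the leading candidates with independent cultures.

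**3. What is needed before dropping an isolate and starting purification?**

Zone diameter follows roughly d = a + b·log₁₀(C), where C is concentration, so a small gap can conceal a substantial gain. Estimate b from an extract dilution series for each isolate. Provided both partners make similar active compounds, a diameter difference Δd gives a production ratio of about 10^(Δd/b). Before rejecting an apparent nonresponder, compare extracts of mycelium and agar on one LC-MS instrument. Once the three isolates are chosen, try dense plates again, as they may be better for harvesting material.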